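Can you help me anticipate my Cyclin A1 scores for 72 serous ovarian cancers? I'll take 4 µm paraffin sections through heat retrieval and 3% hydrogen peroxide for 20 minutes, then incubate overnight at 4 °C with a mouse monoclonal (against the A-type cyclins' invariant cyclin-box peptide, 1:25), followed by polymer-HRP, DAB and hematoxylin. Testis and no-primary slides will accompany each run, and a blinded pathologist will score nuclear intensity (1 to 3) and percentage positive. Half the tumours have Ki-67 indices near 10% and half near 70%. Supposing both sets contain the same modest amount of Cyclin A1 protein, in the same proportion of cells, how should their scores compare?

Let's imagine we finish with a convincing difference between the groups, although their Cyclin A1 is identical. The testis stained well and the no-primary slides were blank. Working backwards, we might blame endogenous peroxidase or nonspecific polymer binding, but we blocked the former, and either would show without primary antibody. That leaves the question of what the primary itself binds.

Its target is a cyclin-box peptide that is invariant among A-type cyclins, so Cyclin A2 carries the same epitope. We should therefore expect it to recognise both proteins. Our controls cannot reveal this, because testis stains either way and omitting the primary says nothing about its specificity. Cyclin A2 is also nuclear, so the pathologist will see an entirely credible pattern.

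Is there enough A2 to matter? It accumulates in S and G2 phase in essentially all dividing somatic cells. If we roughly assume that a third to a half of Ki-67-positive cells contain it, we get 3 to 5% of nuclei in the slow tumours and 25 to 35% in the fast ones. Added to a modest, equal A1 signal, that is a large difference. Diluting the antibody beyond 1:25 won't separate two proteins sharing its epitope.

We should expect the tumours with Ki-67 near 70% to score clearly higher, chiefly in percentage positive and probably in intensity too, creating a false link between Cyclin A1 and proliferation. Before staining the cohort, we need an antibody against an A1-specific region, such as the divergent amino terminus, validated on paraffin-embedded cell pellets expressing A1 and on A2-rich pellets lacking it. With that reagent, the two groups should score alike.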